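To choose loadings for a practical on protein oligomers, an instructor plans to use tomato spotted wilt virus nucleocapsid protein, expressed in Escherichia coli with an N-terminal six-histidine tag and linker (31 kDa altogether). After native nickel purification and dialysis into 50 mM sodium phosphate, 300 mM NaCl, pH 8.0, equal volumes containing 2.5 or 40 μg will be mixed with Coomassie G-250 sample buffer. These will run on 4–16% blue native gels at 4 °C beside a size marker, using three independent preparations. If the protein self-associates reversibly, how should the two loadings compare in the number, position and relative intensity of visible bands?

Your loadings differ sixteenfold in concentration, roughly 4 versus 65 μM if you load 20 μL. Mass action favours larger assemblies at the higher concentration, and those that survive electrophoresis will separate by size. Reversible association can still give discrete bands, provided exchange is slow in the cold gel.

One concern is that the tag could help or hinder subunit contacts, since this protein associates through its terminal arms. To change your comparison, it would have to abolish association or lock the subunits together. A short tag on a linker is unlikely to do either, especially once dialysis has removed most stray nickel. It is also present at both loadings, so a modest change in affinity would not reverse the trend.

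Detection matters more. A species making up 2% of the protein amounts to 800 ng in the heavy lane but only 50 ng in the light one, near the Coomassie limit. Some extra bands will therefore appear simply because you loaded more, so students should judge association from proportions within each lane.

I would expect a few bands at 2.5 μg, mainly monomer and small oligomers, and a longer, darker ladder at 40 μg, with a greater share in the larger species. Shared bands should sit at essentially the same positions, near multiples of 31 kDa, although native markers give only approximate sizes and heavy bands may broaden. The shift in proportions may be modest, but the two loadings are a sensible pair for the practical.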